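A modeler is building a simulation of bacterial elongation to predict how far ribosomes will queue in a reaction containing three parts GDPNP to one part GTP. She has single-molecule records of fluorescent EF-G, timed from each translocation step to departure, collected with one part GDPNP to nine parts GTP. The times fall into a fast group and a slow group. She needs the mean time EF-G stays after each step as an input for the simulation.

The obvious choice is to keep the measured slow lifetime and simply make stalls more frequent. Following one stall to its end shows why that can underestimate the delay severalfold.

1. Suppose EF-G must hydrolyze GTP to leave, and GDPNP dissociates from the ribosome-bound factor at rate 1/τ0. Each spell with analog then lasts τ0 on average.

2. The empty pocket refills quickly. Let R be the GDPNP:GTP ratio and a the analog's relative capture efficiency. GTP wins with probability q = 1/(1 + aR).

3. GTP allows prompt departure, whereas GDPNP starts another spell. The probability of exactly n spells is therefore q(1 − q)^(n − 1), and the mean number is 1/q.

4. A geometric number of exponential spells gives another exponential, with mean τslow = τ0(1 + aR). A histogram at one ratio thus looks just like simple dissociation and cannot reveal the repeats.

5. Taking a = 1 as a first guess gives about 1.1τ0 in her recordings but 4τ0 in the reaction she wants to simulate.

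6. If a fraction f of steps stall, the full distribution is p(t) = (f/τslow)exp(−t/τslow) + ((1 − f)/τfast)exp(−t/τfast). Its mean, fτslow + (1 − f)τfast, is the input she needs. The value of f must be fitted, because it need not equal the analog's share of the nucleotide.

7. Bleaching adds a competing rate, so 1/τslow = 1/τobserved − 1/τbleach. Left uncorrected, it flattens the dependence on R.

Exchange is inferred from kinetics, and the linear formula is an unvalidated guide. She should therefore measure at least three ratios, including 3:1, at constant total nucleotide, along with a GTP-only control. Each gets its own maximum likelihood fit, with truncated events censored. If only f rises, one slow lifetime serves. If τslow rises too, the simulation needs both values from the matching ratio.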